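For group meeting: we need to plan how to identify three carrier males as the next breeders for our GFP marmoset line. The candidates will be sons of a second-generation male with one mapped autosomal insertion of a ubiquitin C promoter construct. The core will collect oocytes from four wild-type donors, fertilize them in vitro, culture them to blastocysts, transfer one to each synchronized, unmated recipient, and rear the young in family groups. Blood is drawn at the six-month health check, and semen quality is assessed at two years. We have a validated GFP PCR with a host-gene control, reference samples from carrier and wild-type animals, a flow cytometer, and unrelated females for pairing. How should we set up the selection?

We need a positive blood test to mean that a male carries the insertion in his own germline. In marmosets the obvious threat is chimerism, because littermates share placental circulation and exchange blood stem cells, so a wild-type male can test positive for life on his twin's cells. However, each of our recipients gets one embryo and is unmated, leaving no genetically different co-twin. A split embryo would give identical twins, and family rearing will not mix their blood with anyone else's. Blood should therefore report each son's own genotype.

Mosaicism would matter in a founder, but these sons inherit the insertion through sperm and should carry it throughout the body. With one mapped autosomal site, we also have no separate insertions segregating into different kinds of carrier. Silencing of the ubiquitin C promoter is possible and could make us miss a carrier by flow cytometry, but it would not affect PCR. The host-gene control exposes failed reactions, while our reference samples show whether each run distinguishes carriers from wild types.

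The larger uncertainty is numbers. Assuming ordinary transmission and survival, one birth in four will be a carrier male. Twelve births would give three on average, but only about a 60% chance of at least three, rising to about 90% with twenty. We cannot tell in advance how many collections from four donors that will take, although a shortfall would only delay selection without making it wrong. Poor fertility is also possible, and the two-year semen assessment comes in time to inform pairing.

We can go ahead with the workflow as it stands. We will run the validated GFP PCR on each son's six-month blood sample with the existing controls, retain the positive males, and pair the three with the best semen quality at two years with the unrelated females.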